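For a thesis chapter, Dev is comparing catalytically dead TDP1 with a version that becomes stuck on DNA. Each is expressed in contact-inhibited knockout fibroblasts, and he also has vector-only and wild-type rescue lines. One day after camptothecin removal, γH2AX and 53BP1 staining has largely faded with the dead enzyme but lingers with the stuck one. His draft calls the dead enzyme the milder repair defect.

Question 1. What does "milder" assume?

It assumes both mutants flag breaks equally well. If one stops flagging them, these linked markers disappear together and the order can flip.

Question 2. How should Dev test his draft?

He should measure neutral comet tail moments in all four lines after 24 hours, subtract each vehicle mean from its treated mean, and compare across at least three independent repeats. The largest excess marks the worst defect.

Question 3. Which mutant can he least afford to skip?

He most needs the faded one. Precedent is slim, but staining alone cannot show that it repaired anything.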